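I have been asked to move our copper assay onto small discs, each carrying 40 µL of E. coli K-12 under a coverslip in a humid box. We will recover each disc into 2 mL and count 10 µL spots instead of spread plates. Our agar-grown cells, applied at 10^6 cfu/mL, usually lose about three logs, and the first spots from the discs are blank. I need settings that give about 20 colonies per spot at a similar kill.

I should raise the inoculum to about 10^8 cfu/mL and leave the exposure alone. Survivors equal density × film volume × 10^(−R), where R is the log reduction. That gives 10^8 × 0.04 × 0.001 = 4,000 per disc, or 20 per spot.

Balancing released copper against cellular binding sites would warn me off so many cells. Yet on the wet metal, E. coli's log reduction appears roughly constant from 10^5 to 10^9 cfu/mL. Continual ion release and contact killing might explain this, though that is untested.

First I will fix the pre-culture, because it matters far more. The extra cells must come from more agar plates, since liquid-grown cells are harder to kill. Every suspension goes into 1/500 nutrient broth.

Next I will incubate inert discs for the same time and calculate R = log10(control count / copper count).

The evidence on density is thin and laboratories disagree, so I will run 10^7, 10^8 and 10^9 cfu/mL together from three independent cultures, plating larger volumes where needed. I will regress R on log10 density and see whether the slope's confidence interval excludes a half-log change across that range. Discs without survivors give only lower bounds on R. Our old runs cannot serve as the comparison, because R can drift by about a log between experiments.

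If R itself needs adjusting, I will choose a new exposure from a time course on fresh, identically handled discs.

Finally, killing must stop at recovery. I will try full-strength nutrient broth, comparing a small inoculum's survival in saline, fresh broth and broth pre-incubated with copper. My report will list the smaller format and raised inoculum as modifications of ISO 22196.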